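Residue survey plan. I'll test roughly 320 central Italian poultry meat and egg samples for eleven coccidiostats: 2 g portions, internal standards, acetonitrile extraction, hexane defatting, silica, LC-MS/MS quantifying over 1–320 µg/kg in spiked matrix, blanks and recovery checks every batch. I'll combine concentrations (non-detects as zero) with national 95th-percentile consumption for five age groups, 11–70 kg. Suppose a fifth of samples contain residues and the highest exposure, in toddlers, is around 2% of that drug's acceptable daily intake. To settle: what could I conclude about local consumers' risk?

Let's put a ceiling on what the zeros could hide. Suppose every non-detect really contains 1 µg/kg, and an 11 kg toddler eats a generous 200 g of poultry and eggs daily. We add about 0.018 µg per kg of body weight per day. Against a low acceptable daily intake of roughly 1 µg/kg, that is about two percentage points, and even against 0.3 µg/kg it is only six. Neither brings us near 100%.

Now we walk through the handling. Acetonitrile precipitates protein, leaving bound residues behind. Hexane can remove some lipophilic ionophore along with the fat, silica can retain polar analytes, and sodium from glassware can shift ionophore adducts. However, internal standards and matrix spikes added before extraction correct or expose partitioning, adsorption and ionization losses. We would need to miss about 98% of the leading drug to close a fiftyfold margin, which the recovery checks would make obvious. Spikes don't account for bound residues or metabolites, so we should apply marker-to-total residue ratios where relevant. Even a severalfold adjustment leaves room.

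Could we be missing occasional heavily contaminated lots? We could, but acceptable daily intakes concern long-term exposure, and 320 reasonably representative samples combined with high consumption address that well. Anything above 320 µg/kg should be diluted and rerun.

We could conclude that chronic exposure to these eleven coccidiostats from poultry meat and eggs in the sampled region is well below acceptable intakes and of low health concern, even for high-consuming toddlers. Finding residues in a fifth of samples is compatible with that. We should report an upper-bound estimate with non-detects set at the quantification limit, and assess legal compliance separately, since an individual sample can exceed its residue limit without creating appreciable dietary risk.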